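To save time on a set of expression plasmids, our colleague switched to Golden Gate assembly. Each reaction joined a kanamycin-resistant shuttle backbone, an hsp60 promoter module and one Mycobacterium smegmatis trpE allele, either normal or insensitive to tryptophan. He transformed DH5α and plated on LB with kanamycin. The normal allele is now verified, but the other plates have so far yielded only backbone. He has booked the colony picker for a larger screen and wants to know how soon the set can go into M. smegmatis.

He should cancel the larger screen and put fresh assemblies directly into M. smegmatis. However the DNA is joined, hsp60 is active in E. coli, and unregulated TrpE probably harms the cells that receive a correct plasmid. Neither LB nor omitting the partner subunit guarantees protection, so the picker may have nothing correct to find.

With electrocompetent cells ready, he should desalt each reaction into water and pulse most of it in a 0.2 cm cuvette at 2.5 kV, 25 µF and 1,000 Ω. Assemblies transform poorly compared with intact plasmid, so the entire recovery goes onto 25 µg/mL kanamycin. After three to five days, he can screen by PCR across a vector-insert junction, then digest and sequence amplicons covering the promoter and complete gene. Returning the plasmids to E. coli would expose them to the same selection.

The evidence for this approach is slim, and its use in M. smegmatis is an extrapolation. Sending a little of each new reaction into DH5α will show whether only the normal allele comes through again.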